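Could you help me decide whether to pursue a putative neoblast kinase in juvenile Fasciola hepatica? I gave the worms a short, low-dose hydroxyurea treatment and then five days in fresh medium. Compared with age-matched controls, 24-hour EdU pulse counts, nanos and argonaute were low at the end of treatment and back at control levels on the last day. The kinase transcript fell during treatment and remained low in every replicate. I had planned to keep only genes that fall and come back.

Apply your rule as planned, and set the kinase aside.

Requiring a rebound misleads when proliferation has not restarted. That can happen after a week in 25 mM hydroxyurea, when juveniles resume growing but still have few labelled nuclei three days later. A true neoblast transcript would then be expected to stay low.

Your final pulse counts are back at control levels, and so are both markers. The dividing population has recovered under your regimen, so a transcript that tracks it should have recovered too.

1. Normalise the kinase to your stable reference genes, then divide each treated value by its age-matched control.
2. Plot the ratios for the end of treatment and the end of washout, with confidence intervals from your biological replicates, beside those for nanos and argonaute.
3. Report that the kinase was suppressed but did not return with proliferation. A lingering response to the drug is one possible explanation.
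4. Spend your in situ effort on genes that both fell and returned with the markers.

You do not need to redesign the treatment.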